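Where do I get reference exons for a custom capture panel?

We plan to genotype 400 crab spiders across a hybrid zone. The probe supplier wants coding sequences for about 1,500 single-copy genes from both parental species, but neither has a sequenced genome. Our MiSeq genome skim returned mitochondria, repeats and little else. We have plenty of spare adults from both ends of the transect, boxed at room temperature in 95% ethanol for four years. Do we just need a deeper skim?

Messenger RNA can persist in spiders through years of unrefrigerated storage in 95% ethanol, in pieces that overlap well enough to assemble. Your spare adults could therefore supply reference transcriptomes with thousands of shared genes. A deeper skim would still spend most of its reads outside exons.

Start with a few adults from each parent, including your earliest collections, and retain vouchers. Blot each body, powder it over liquid nitrogen, and extract using 900 µl of TRIzol with 8 µl of glycogen. Rank the extracts by their entire Bioanalyzer Pico traces, since split 28S rRNA confuses integrity scores. Amplify cDNA with a low-input kit, make Nextera XT libraries, and sequence 500–700 bp fragments as 250 bp pairs. After Trinity assembly, remove prey and microbial sequences so that you do not bait them. Predict coding regions and choose single-copy orthologs present in both parents.

Aim for BUSCO recovery near 90%, counting partial genes. Some specimens may fail, and MiSeq output may be limiting, so subsample reads to check depth before ordering probes.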